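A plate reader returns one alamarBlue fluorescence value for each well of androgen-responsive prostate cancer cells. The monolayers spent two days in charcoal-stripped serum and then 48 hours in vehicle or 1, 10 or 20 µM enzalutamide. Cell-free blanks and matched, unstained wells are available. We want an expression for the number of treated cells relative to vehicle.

Each of N cells contributes signal q by reducing dye, so blank-corrected fluorescence is F = Nq. Dividing by vehicle gives F/F₀ = (N/N₀)(q/q₀). Fluorescence therefore tracks number only if q is unchanged.

Here enzalutamide appears to increase q, so expect fluorescence to exceed vehicle increasingly with dose, while DNA and ATP remain level or slip. Blanks cannot expose this, since their N is zero.

Instead, measure DNA, D, in the matched wells and use N/N₀ ≈ D/D₀. Then R = (F/F₀)/(D/D₀) estimates the inflation. Evidence is limited, so determine R yourself.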